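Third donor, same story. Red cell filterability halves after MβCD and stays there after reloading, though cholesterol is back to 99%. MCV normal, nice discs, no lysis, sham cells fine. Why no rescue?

My best bet is that reloading restored cholesterol content but not its organisation. Cholesterol-rich domains at the cell rim can stay missing after add-back, even in normal-looking discs. They may help the membrane bend, though that is unproven, so I would consider these causes in order.

1. Rim domains may be missing. Label live sham, depleted and reloaded cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), then count rim and central domains separately by confocal. In case domains or skeletal attachment recover slowly, retest after one to two hours at 37 °C with glucose and 0.1% albumin.
2. Phospholipid loss can reduce membrane area, hindering pore transit despite normal MCV and a discoid shape. Measure phospholipid per cell and look for increased osmotic fragility. If either has changed, lower the MβCD dose or shorten exposure.
3. A small damaged population may be plugging pores without shifting the averages. Flow that falls progressively on a fresh filter suggests this. Check annexin V binding and try calcium-free buffer with glucose.
4. Some measured cholesterol may be adherent complex or precipitate. Filter the loading solution at 0.2 µm, wash thoroughly and reassay.

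A quick discriminator is an extra arm given MβCD mixed with enough cholesterol complex to leave cell cholesterol unchanged, matching total cyclodextrin and exposure time. If those cells also slow, blame cyclodextrin exposure or the complex. If they filter normally, the period of depletion probably caused a lasting change, such as domain loss. Use fresh filters and randomise the order.

If gentler treatment still won't rescue, deplete with phosphatidylcholine liposomes instead. If rim domains stay missing, report that content recovered but organisation did not, which leaves a role for cholesterol open.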